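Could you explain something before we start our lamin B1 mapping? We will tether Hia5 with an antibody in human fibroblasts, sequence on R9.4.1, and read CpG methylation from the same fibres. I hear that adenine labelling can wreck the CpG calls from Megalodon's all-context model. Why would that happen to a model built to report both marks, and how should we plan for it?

The added 6mA shifts the pore current. On amplified DNA labelled with Hia5 in vitro, that drops this model's single-read CpG calls to little better than chance, while nanopolish and nanoHiMe lose little. Why Megalodon is so sensitive is unsettled: neural networks may handle unfamiliar signals worse than hidden Markov models, or this one model may be weak. Its read-averaged levels on antibody-labelled human DNA still match bisulfite well, though nanoHiMe's match better. Since you want individual fibres, call CpGs with nanopolish or nanoHiMe, and vet any substitute against a known reference with and without 6mA.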